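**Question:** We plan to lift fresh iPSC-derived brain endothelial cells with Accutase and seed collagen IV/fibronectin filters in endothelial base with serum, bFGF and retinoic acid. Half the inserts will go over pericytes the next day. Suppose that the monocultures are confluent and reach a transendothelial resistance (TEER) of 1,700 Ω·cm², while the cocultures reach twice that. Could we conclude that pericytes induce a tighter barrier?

**Best answer:** Your baseline comes from cells that were pulled apart just before being asked to perform. Cells react quickly to such treatment and often work below their ability afterwards, so anything that helps them recover seems to give them something new. Immunologists meet a similar difficulty with T cells from the brain's outer membrane, which reportedly survive stimulation less well if the tissue is digested first, possibly because digestion has stressed them.

Your endothelial cells must reattach and spread after Accutase with nothing to ease that step. Expect the monoculture to read low, inflating the pericyte effect. Confluence doesn't exclude this, and neither does passing the usual 1,500 Ω·cm² threshold.

So you couldn't yet claim induction. Plating these cells without ROCK inhibitor can halve TEER, and pericytes restore the loss. Add 10 µM Y-27632 at seeding, even though the cells were never frozen. Remove it from both compartments at 24 hours, and only then introduce pericytes. Run cultures with and without inhibitor, each with and without pericytes, and read them daily for a week. A gain that appears only without inhibitor, ending near the treated monoculture, indicates rescue. A gain above a high, stable treated monoculture would support your conclusion.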